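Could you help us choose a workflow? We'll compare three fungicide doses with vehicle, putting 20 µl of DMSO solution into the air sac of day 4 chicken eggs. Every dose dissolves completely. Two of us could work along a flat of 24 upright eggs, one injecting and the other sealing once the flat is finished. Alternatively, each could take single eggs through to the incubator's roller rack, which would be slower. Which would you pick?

Precipitation would be most people's first concern, but your stocks dissolve fully.

Look instead at the pause between giving a dose and finishing with the subject. Wherever an undiluted liquid rests near living tissue, that pause may determine how much injury it causes, and an assembly line makes it both long and unequal.

On your flat, the first egg would stand through 23 more injections. Its embryo rides at the top of the yolk, probably directly under the solvent. Laboratory experience, though no controlled test, links even a few upright minutes to higher mortality. You could lose controls, and whichever dose went first could look falsely toxic.

Take the second route, provided that the eggs lie on their sides on those rollers. Put a horizontal rack beside each of you, and melt the paraffin and prepare the labels beforehand. Deposit the dose on the inner shell membrane without piercing it, seal the hole and lay the egg down within seconds. Only then write anything or reach for another. Both of you should handle all four treatments in mixed order, and keep the eggs horizontal for the rest of incubation.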